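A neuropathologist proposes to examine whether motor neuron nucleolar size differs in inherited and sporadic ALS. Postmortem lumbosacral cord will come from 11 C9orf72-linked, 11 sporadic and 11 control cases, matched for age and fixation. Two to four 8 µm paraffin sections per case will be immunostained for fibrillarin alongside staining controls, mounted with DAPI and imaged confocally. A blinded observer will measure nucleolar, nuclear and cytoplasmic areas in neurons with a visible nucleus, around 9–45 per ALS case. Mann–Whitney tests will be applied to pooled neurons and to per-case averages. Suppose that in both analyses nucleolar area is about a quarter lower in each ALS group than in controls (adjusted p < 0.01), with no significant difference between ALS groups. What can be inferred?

Fibrillarin marks the nucleolus, allowing its cross-sectional area to be measured in each neuron. Pooling neurons overweights cases with more survivors and overstates the independent sample size, so uneven sampling could mislead. However, per-case averages weight every donor equally and show the same reduction. Having fewer neurons makes an average noisier without systematically lowering it, so unequal counts do not explain this result.

Surviving spinal motor neurons therefore have nucleoli about 25% smaller in area in both C9orf72-linked and sporadic ALS. This suggests a shared feature of the disease that does not require the expansion. No difference between the forms was detected, although 11 cases per group cannot exclude a modest one.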